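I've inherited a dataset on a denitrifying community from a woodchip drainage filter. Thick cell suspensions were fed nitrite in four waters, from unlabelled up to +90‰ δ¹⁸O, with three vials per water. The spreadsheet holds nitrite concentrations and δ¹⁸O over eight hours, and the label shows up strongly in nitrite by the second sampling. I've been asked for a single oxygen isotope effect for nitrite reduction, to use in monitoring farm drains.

A quick pooled estimate could pass off exchange error as fractionation. These cells swap nitrite oxygen with water fast, and whatever my model misses about that can shift the fitted effect more as the label increases, even with good fits.

I'll fit reduction plus exchange, k(δwater + εeq − δnitrite), vial by vial, fixing εeq at the abiotic equilibrium offset. Then I'll plot the estimates against water δ¹⁸O, since I don't know whether this community shows drift. No trend means I can pool. Otherwise, I'll offer the unlabelled value tentatively, with the spread as model uncertainty.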